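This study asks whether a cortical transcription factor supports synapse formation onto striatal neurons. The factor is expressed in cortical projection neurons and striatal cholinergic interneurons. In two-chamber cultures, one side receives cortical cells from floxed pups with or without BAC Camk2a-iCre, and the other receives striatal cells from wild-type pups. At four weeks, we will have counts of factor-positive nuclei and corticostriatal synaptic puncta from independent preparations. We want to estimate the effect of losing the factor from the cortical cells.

The standard analysis compares Cre-positive with Cre-negative samples and credits the difference to cortex, which is unsafe in intact mice because this driver also recombines in about 80% of striatal cholinergic interneurons. That weakness requires the interneurons to carry both Cre and the floxed allele. Our striatal cells come from wild-type donors and carry neither, so we will use the standard comparison.

We will first verify cortical protein loss by comparing the fraction of factor-positive neurons between genotypes. The primary outcome will be synaptic puncta per unit length of striatal dendrite, scored on coded images with fixed thresholds.

Devices sharing a cortical donor will be averaged to give one observation. We will fit a linear model with cortical genotype as the predictor and preparation date as a blocking factor, and report the genotype difference with its 95% confidence interval. Cortical neuron density will be reported alongside it, since fewer neurons could yield fewer synapses.

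No adjustment for interneuron recombination will be made. A genotype effect will be interpreted as originating in the cortical compartment.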